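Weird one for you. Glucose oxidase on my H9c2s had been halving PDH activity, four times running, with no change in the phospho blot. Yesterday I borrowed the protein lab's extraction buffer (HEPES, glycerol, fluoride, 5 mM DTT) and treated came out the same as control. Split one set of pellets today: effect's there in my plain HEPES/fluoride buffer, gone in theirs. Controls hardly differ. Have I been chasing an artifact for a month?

Probably not. You may have just found the mechanism. Inhibition that disappears in DTT, with unchanged phosphorylation and steady controls, strongly suggests reversible thiol oxidation. Their buffer would undo that during extraction, while yours preserves it. My first suspect is the E2 subunit, DLAT, where peroxide can oxidize three cysteines (human Cys488, Cys586 and Cys618) and inhibit PDH independently of phosphorylation. The evidence is mixed and it may not hold in your rat cells, so check it as below. Glutathionylation of the E2 lipoyl groups would also fit.

First confirm that DTT is responsible, since the glycerol differs too. Extract control and treated cells in your buffer, then give aliquots nothing, glycerol or 5 mM fresh DTT for 20 to 30 minutes on ice. Recovery in an already inhibited extract shows true reversal. If your readout uses a tetrazolium dye, desalt or wash out the DTT first, and run matched buffer blanks, because DTT reduces the dye directly.

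The one artifact worth excluding is oxidation after lysis, from carried-over glucose oxidase or peroxide, which DTT could simply be preventing. Wash the cells well in cold glucose-free PBS and include catalase, around 500 U/mL, in the last wash and your plain buffer. If the effect survives, it very likely arose in the cells. You can also combine treated and control cells just before lysis. Activity should land at their average, and a lower value suggests carryover. If catalase at harvest abolishes the effect, keep it in the protocol and redo the dose response before trusting the earlier runs.

To identify the modification, harvest parallel dishes with 20 to 50 mM N-ethylmaleimide to block free thiols, immunocapture PDH, and blot for glutathione and DLAT on a nonreducing gel, with a DTT-treated lane as the specificity control. A DLAT band near 210 kDa that grows with treatment and disappears with DTT supports disulfides between subunits. Keep those samples away from activity assays, since N-ethylmaleimide inactivates PDH. That band can be faint and glutathione antibodies insensitive, so if neither shows anything, move to differential thiol labeling with mass spectrometry, which can also identify the rat residues. Catalase in the medium during treatment will also confirm that peroxide is responsible, as glucose oxidase consumes glucose and oxygen too.

Keep using your own buffer, and run each sample with and without DTT from now on. That pairing gives every experiment its own rescue control.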